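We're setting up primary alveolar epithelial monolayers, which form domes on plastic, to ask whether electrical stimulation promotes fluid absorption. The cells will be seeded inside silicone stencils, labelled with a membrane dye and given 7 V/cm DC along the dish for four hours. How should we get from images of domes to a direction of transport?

Bear in mind that the field acts on the whole culture, including the cells holding each dome down. A pocket's volume is a fair guide to pumping only while its boundary holds. Kidney sheets migrate in a field, and their domes collapse, probably from the rim, yet swell when migration is blocked. If your cells migrate too, increased absorption could look like its opposite.

I would therefore measure only domes with demonstrably still surroundings. Check flat cultures for movement along the field, and if you find it, try partial PI3K inhibition with LY294002, titrating around 25 µM, the kidney dose. Peel off the stencils first, as silicone can absorb the drug. Pretreat for an hour and perfuse at the same concentration. Map velocity around each dome, compare the stationary ones with drug-treated shams, and report moving ones separately.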